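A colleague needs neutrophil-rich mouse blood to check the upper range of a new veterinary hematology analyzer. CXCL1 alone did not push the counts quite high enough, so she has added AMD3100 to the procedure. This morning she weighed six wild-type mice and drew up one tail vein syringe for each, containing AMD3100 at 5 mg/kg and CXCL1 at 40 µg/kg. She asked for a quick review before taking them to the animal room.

Most people would try one shared syringe, but these doses given together can rapidly kill even wild-type mice. Discard the mixture. Give AMD3100, wait 20 minutes, and then inject CXCL1 intravenously, a schedule that has been tolerated. Expect a roughly additive rise to 10 to 14 times baseline, at most about double that from CXCL1 alone. The danger is thinly documented and labs' findings are mixed, so check tolerance and counts on the staggered schedule in a few mice first. Agree on humane endpoints, watch continuously, and stop at any distress.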